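Filters that clean up fusion calls from tumor RNA-seq sometimes delete real drivers. A true fusion can look common in a table of past calls and be discarded as a recurrent artifact, even when several callers agree on it in the new sample. Requiring agreement first therefore doesn't protect it. This warning rests on one gene pair, EML4-ALK, in a synthetic control. How often it affects patient drivers or other tables isn't established, so check any pipeline that filters on recurrence. Read-count thresholds also sometimes remove real patient drivers.

The likely explanation for the inflated frequency is that one noisy caller's false calls accumulate in the table. Exempting known pairs protects them whatever the cause.

These settings work with seven callers and a mixed pediatric cohort:

1. Match unordered gene pairs and require three callers to agree. On an undiluted synthetic control, expect about 90% precision before filtering, against about a third with two votes, at equal sensitivity. Avoid unanimity, which loses about a third of clinically relevant fusions. With fewer callers, compare vote thresholds on your own confirmed positives.

2. Apply three filters together. Remove pairs found in over 10% of past cases, same-strand neighbors under 200,000 bases apart, and calls for which no caller has at least four reads. On such a control, this clears the remaining false calls but costs about one true fusion in seven. Check that your commonest real driver falls below the frequency cutoff.

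3. Exempt a list of known pathogenic pairs from the filters whenever at least two callers agree. This restores the lost control fusions at full precision. In patients it adds few calls, mostly irrelevant but occasionally a real driver.

4. Review single-caller detections of listed pairs separately. Confirm these and other rescued calls independently before reporting them.

Run confirmed positives and diluted controls with filters off, filters on, and filters plus the exemption. Look up each lost fusion's frequency, gene spacing and read support to see which filter removed it. The list can't protect unlisted drivers, and very dilute fusions are sometimes missed despite it.

If a positive is lost to frequency, list it and see which callers supplied its past calls. If one dominates, first try rebuilding the table from calls on which callers agreed. That isn't an established fix, so retest all your positives with the exemption off.

If nothing is lost to frequency, keep the table, though only the tested pairs are cleared. Either way, filter on recurrence only with a known-fusion exemption in place.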